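Inspect a larval fly gut a day after blocking the trafficking protein dynamin, and you might decide that fat export is unharmed. Yet droplets crowd the tissue at six hours. They dwindle afterwards, possibly because fat uptake fails too.

Similarly, a thoroughly browned bacterial culture may lack homogentisate, the very compound its pigment came from. This precursor can be plentiful as colour first appears, then vanish, probably by oxidising, while darkening continues. Both late samples omit a state that existed earlier.

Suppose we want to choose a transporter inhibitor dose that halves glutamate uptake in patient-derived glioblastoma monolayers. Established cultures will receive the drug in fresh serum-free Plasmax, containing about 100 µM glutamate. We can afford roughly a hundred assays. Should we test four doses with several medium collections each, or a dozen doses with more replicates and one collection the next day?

The second design leaves a long stretch unwatched, during which an early difference can be wiped out. The contrast between treated and control wells is our droplet load or pigment precursor, though it would disappear by catching up. Controls stop when their glutamate is spent, while inhibited cells carry on. Effective doses would look inactive, and we would choose too much drug.

Take the first design. Untreated monolayers can exhaust this glutamate in about 3 hours, leaving next to none for 21. Even at half speed they would finish long before morning, when the assay would simply return the amount supplied. Experience elsewhere is mixed, so verify the timing in vehicle wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Sample each dose within the linear period, correct against cell-free wells, and find the dose that halves the slope.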